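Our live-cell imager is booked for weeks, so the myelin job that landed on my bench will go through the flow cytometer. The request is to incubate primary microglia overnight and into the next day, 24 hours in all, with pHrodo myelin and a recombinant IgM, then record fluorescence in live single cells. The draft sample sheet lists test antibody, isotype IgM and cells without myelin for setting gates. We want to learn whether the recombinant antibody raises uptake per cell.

Nothing on this sheet measures ordinary uptake. The gating sample gives only background, and the isotype cannot stand in for baseline, since a control IgM may hold myelin uptake down over 24 hours. That would happen in the culture, so changing instruments offers no protection against mistaking an idle antibody for an active one.

I am adding cells with myelin and matched buffer to each of at least three independent preparations. Both antibodies will be azide-free and equally dosed, and all cultures will get 0.5% unheated serum for complement.

After subtracting the no-myelin signal from each sample's mean fluorescence, I will tabulate test/buffer, isotype/buffer and test/isotype for each preparation. Confidence limits will come from the logged ratios, converted back afterwards. My answer is yes only if the lower limit for test/buffer tops 1. Test/isotype must then pass the same check before I credit this particular antibody.

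Support for the suppression is thin, and its size may vary with readout, so isotype/buffer needs measuring on this cytometer. Any clear shift means running another nonbinding IgM beside it.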